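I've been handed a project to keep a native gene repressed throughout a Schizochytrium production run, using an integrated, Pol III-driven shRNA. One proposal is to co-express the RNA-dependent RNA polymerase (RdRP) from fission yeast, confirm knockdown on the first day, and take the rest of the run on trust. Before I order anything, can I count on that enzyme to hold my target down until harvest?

No, I can't count on it for a native gene. The worry behind the proposal is real, because without RdRP knockdown in this organism can ebb as the culture ages, leaving a first-day number too optimistic. The enzyme does steady reporter silencing in strain HX-308. What it does to native targets, growth, titer and off-target silencing isn't established, though. I may not even need it, since some native genes are strongly silenced at 60 h.

What I need most is a reading at harvest age. I'll take three independent shRNA-only transformants and assay the transcript by RT-qPCR early, midway and at the end. Each sample gets a control of the same age with no hairpin, and my reference gene must stay level between growth phases.

If repression holds, the simpler strain is enough. If it slips enough to hurt the process, I'll compare that same construct with and without RdRP. I'll keep the enzyme only if it improves knockdown at harvest with acceptable growth and titer.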